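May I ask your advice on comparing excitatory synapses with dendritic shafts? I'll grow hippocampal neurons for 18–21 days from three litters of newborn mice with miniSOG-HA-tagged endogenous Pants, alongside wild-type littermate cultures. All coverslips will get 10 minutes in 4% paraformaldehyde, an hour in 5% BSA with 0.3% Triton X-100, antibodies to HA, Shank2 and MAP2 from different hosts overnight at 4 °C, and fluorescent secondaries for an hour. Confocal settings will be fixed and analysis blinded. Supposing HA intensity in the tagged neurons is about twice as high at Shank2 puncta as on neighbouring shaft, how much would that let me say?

An endogenous micropeptide may give a weak signal, so antibody binding to other neuronal components deserves consideration, particularly at protein-rich synapses. To create the whole twofold difference, that binding would have to favour synapses and be about as bright as the entire shaft signal. It would then be obvious in the wild-type cultures, which receive the same antibodies and imaging but lack the tag. Those cultures also reveal Shank2 bleed-through and cross-reacting secondaries. With blocking and different host species, such a large artefact is unlikely, and the design already measures it. Any uniform background would shrink the ratio, so subtracting it would strengthen the enrichment.

Geometry is a second consideration, since confocal intensity depends on how much cytoplasm lies within the focal volume. Spine heads are usually similar to or smaller than the neighbouring shaft in thickness, so an evenly distributed protein should look equally bright or dimmer there. This is unlikely to manufacture a twofold excess. Optical resolution does limit the interpretation, however, because the presynaptic terminal, the postsynaptic density and small adjacent organelles blur together.

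Finally, miniSOG is large relative to a micropeptide and could affect its distribution. Expression from the endogenous locus avoids overexpression, and there is no particular reason for the tag to seek out synapses, so this calls only for describing the protein as tagged.

Provided the wild-type coverslips show the expected low signal, the result would support saying that endogenously tagged Pants is enriched at excitatory synapses, with about twice the immunofluorescence of neighbouring shaft in mature hippocampal cultures. The ratio should be reported for each litter after subtracting wild-type values separately for puncta and shaft. It would not establish an exact concentration ratio, which side of the synapse holds Pants, or what it does there.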